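One mass spectrometry method measures chlorine by letting it react with lead-containing ions. Dividing by those ions ought to correct for interference. However, phosphorus depletes them more than it reduces the chlorine signal, probably because the resulting lead phosphate ions still react. The correction then overstates chlorine.

A virus-free influenza assay scores a light-producing reporter in competition against its performance alone. Extra polymerase can improve that score while actual output falls, because the reporter also dims when alone, possibly for lack of a partner protein.

In both, the ratio moves for a reason other than the one it was built to detect.

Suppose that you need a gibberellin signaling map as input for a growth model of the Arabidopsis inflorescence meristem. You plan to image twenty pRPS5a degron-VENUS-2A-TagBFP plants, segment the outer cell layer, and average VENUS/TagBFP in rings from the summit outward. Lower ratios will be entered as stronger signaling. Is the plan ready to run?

This plan also trusts a denominator across unlike conditions, and any unequal behavior of the two signals will enter the result. TagBFP corresponds to the lead ions or the lone reporter, and position to the added phosphorus or polymerase.

The analogies give no direction, but this reporter's behavior is known: its ratio dips at the center even with no degron. Nobody knows why. Your model would receive too much stem-cell signaling, so add a baseline before running.

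1. Grow a matched nondegradable line, check its meristem expression, and image it identically.
2. Divide each control meristem's ratios by its peripheral median.
3. Average across plants at matched positions, in bins that resolve the stem-cell domain.
4. Divide sensor ratios by this baseline. The correction is unvalidated and assumes the same proportional bias in both lines, so display the baseline beside the map.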